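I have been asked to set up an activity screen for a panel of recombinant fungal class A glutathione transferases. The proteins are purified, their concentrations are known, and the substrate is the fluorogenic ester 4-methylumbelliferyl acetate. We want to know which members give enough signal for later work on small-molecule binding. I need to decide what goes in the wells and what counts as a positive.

I should assay every protein both without glutathione and with 5 mM, scoring each condition against its own enzyme-free blank. A rate clearly above background in either is a positive. Requiring glutathione dependence would lose candidates, because this class can cleave the ester alone, and glutathione boosts some members but hides the activity of others.

The unaided reaction is slow, so I'll allow about 2 µM protein and an hour of readings, with a mock preparation to check for host esterase. Inhibition of that glutathione-free reaction will be my binding readout.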